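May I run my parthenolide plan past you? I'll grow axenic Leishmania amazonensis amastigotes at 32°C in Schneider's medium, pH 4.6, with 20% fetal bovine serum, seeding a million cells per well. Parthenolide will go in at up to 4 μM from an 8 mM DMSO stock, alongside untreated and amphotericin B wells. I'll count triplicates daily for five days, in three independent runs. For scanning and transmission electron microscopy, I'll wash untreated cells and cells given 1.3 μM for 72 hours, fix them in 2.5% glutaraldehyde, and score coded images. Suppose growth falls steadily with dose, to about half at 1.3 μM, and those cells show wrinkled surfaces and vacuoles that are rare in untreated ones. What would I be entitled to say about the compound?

I'd look first at the DMSO, since the untreated wells apparently lack it and solvents can affect membranes. Diluting 8 mM stock to 4 μM gives 0.05%, and the 1.3 μM wells contain about 0.016%. I'd expect trouble at roughly 1%, so solvent is not a credible cause of halved growth or vacuoles. A matched vehicle well would be tidy, but I wouldn't expect it to change anything.

Next I wonder what the medium does to parthenolide. Its epoxide is acid-sensitive, its methylene lactone reacts with thiols, and serum can bind it. Acidity slows the thiol reaction, but some loss over five days is plausible. That would mainly make the free concentration lower than the nominal one, without creating a false dose response. I'd simply report potency under these conditions.

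Could washing and glutaraldehyde wrinkle the cells? They can through osmotic stress, but both groups get the same handling and the images are coded. Even if treated cells distort more easily, that difference still comes from treatment.

So I think you could say that parthenolide inhibits growth of axenic L. amazonensis amastigotes in a dose-dependent way, with half-maximal inhibition near a nominal 1.3 μM at the counting time you specify, and that 72 hours at this dose produces surface wrinkling and vacuolation. Those findings would not yet establish killing rather than slowed growth, a particular mechanism, selectivity over host cells, or activity inside macrophages.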